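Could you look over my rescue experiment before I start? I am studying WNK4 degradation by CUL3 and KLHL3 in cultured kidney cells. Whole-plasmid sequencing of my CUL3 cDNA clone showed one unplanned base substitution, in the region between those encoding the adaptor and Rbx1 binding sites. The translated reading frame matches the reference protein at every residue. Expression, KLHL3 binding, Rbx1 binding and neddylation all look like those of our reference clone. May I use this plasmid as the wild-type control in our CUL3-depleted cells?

Single base differences commonly enter a clone during PCR or come from the donor of the original cDNA. Because several codons specify the same amino acid, some of them leave the protein unchanged, and the blots then look just like those of the reference clone.

Normal assembly blots can mislead when a cullin has an amino acid replaced. Even a gentle replacement far from known contacts may weaken substrate capture by the adaptor, which those blots never measure. Your translation, however, is identical to the reference, so there is no altered scaffold to affect how KLHL3 holds WNK4. A silent change could affect how much protein is made, but you have already found expression to be normal.

Go ahead and use it as wild type. Record the base change on the plasmid map, and make sure that the construct escapes your depletion reagent. Titrate it to roughly endogenous CUL3 levels, include an empty vector, and blot WNK4 against a loading control in independent repeats. This substitution calls for no additional binding experiments or cell line comparisons.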